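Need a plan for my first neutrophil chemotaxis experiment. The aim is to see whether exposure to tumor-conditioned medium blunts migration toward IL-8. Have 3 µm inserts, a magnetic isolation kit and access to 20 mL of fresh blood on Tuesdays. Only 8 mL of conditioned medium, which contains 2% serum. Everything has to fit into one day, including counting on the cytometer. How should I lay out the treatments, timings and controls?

Pretreat the neutrophils, then wash, so the conditioned medium cannot act as a competing attractant. Washing could also erase a reversible effect, so include a continuous-exposure arm.

Isolate from 10 mL of blood by 10:00, keeping cells at room temperature. Incubate at 2 million/mL for one hour at 37°C in 50% conditioned medium or matching unconditioned medium, both at 1% final serum. Use 1 mL of conditioned medium per donor for this and freeze the rest in aliquots.

Resuspend in RPMI with 0.5% BSA. Around noon, load 200,000 cells in 100 µL per 24-well insert, over 600 µL of buffer or 10 ng/mL IL-8, in triplicate. For continuous exposure, keep each 50% medium in both chambers, with and without IL-8, in duplicate (another 1.4 mL per donor). Include IL-8 on both sides to assess random movement, and insert-free wells as input counts for each treatment.

After 60 minutes, collect the lower chambers with EDTA and count with beads. Check viability and CXCR2 on leftover cells, and repeat with three donors.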